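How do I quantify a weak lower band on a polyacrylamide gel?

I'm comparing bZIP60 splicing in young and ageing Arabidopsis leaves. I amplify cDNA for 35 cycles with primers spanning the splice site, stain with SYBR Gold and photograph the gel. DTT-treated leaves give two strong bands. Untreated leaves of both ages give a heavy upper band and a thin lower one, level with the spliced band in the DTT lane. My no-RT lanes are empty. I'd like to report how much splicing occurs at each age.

Most people would box both bands and report the lower one's share. However, amplification across the bZIP60 double hairpin can produce a faint, reproducible spliced-size product from purely unspliced template. Empty no-RT lanes cannot exclude this, since they have nothing to amplify. It hardly affects the DTT lane, but could explain your whole thin band. The effect is known from capillary traces and its hairpin origin is only probable, so measure it on your gel.

1. Most importantly, amplify genomic DNA in replicate, at roughly your samples' unspliced template input. Keep primers, polymerase and cycling identical, and load it on the same gel. Its lower band is your background.
2. Include cDNA from an IRE1 double mutant if available, which also covers reverse transcription artifacts.
3. Run template dilutions to find out whether both bands are linear under one set of conditions. A saturated upper band inflates any percentage.
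4. If both are linear, divide intensities by fragment length to get molar signals S and U. Split any slower, probable heteroduplex band equally between the forms. Calculate f = S/(S + U) for leaves and b likewise for genomic DNA. Percent spliced is 100 × (f − b)/(1 − b).
5. If the upper band saturates, serially dilute in vitro transcribed spliced RNA, starting with about 1 to 1,000 copies, and process it like the samples. Fit intensity against copies over the linear range. Copies per microgram equal N × D/m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is genomic background on that scale.
6. Set a threshold three standard deviations above mean background. Confirm that the mutant corrects to about zero and DTT is clearly positive.

Report leaves below the threshold as "no splicing detected above background," which leaves lower activity possible.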